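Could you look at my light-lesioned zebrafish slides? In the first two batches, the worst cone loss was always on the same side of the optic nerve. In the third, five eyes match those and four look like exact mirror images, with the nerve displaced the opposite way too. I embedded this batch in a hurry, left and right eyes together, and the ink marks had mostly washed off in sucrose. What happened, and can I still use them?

Those four eyes were most likely embedded in the opposite orientation, and they should still be usable. I can't see the slides, but the nerve and lesion reversing together is the giveaway, because a real change in the damage would not move the nerve. Left and right eyes are mirror images, so placing them alike reverses one axis, and without ink it is also easy to turn an eye through 180°. Cutting from the opposite face of the block would have a similar effect, so check whether the four shared a block.

To recover the orientation:

- Choose sections through the optic nerve head and measure along the retina from the nerve to each margin. In dorsoventral sections, the longer arm is normally dorsal, since the nerve exits ventral to centre.
- Confirm that landmark in your first two batches, where the marks were reliable.
- Have a colleague orient all nine eyes from coded outlines showing only the margins and nerve. Using the lesion to decide which side is dorsal would make your result circular.
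- Flip copies of the images to a common orientation, record which you changed, and count at your usual distances from the nerve.

If the lesions then line up, analyse all nine with the earlier batches, checking that the conclusion also holds without the four. If an eye was cut obliquely or its arms are too similar to call, leave it out of regional comparisons, though it can still show the lesion's cellular features. Be more cautious if you cut nasotemporally, as that axis is harder to recover without knowing which eye it was.

Next time, keep left and right eyes in separate tubes and moulds, and make a small dorsal nick in the cornea before removing each eye, since a cut survives sucrose. Point every nick at a marked wall of the mould and take a quick photograph before freezing.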